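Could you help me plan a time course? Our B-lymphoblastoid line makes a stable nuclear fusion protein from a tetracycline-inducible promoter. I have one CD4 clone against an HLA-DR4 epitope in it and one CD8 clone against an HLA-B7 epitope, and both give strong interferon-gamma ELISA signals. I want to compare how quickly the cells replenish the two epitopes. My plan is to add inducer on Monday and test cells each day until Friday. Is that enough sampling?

Your antigen is stable and nuclear, which means class II will feed slowly on protein that first has to build up. By Friday the CD4 response may still be climbing, and you could mistake days of accumulation for slow replenishment. Remove the epitopes from cells that already present them and time their return. Class II has a reputation for resisting acid, but a long, cold treatment can eliminate recognition of both classes and leave cells alive.

1. Induce until recognition plateaus, allowing a week or more. Keep the inducer present afterwards.
2. Set aside untreated cells. Wash the others in PBS and resuspend gently in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for **20 minutes on ice**. Do not substitute the usual wash of one to three minutes.
3. Neutralise in excess complete medium and wash several times.
4. Take an immediate aliquot and reculture the remainder. Sample both cultures at, for example, 0, 4, 8, 24, 48, 72 and 96 hours.
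5. Fix each aliquot on collection in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. Living targets would keep recovering overnight.
6. Begin with 100,000 targets and 2,000 T cells per well, and read interferon-gamma at 18 hours. Confirm by peptide titration that neither clone is saturated.
7. For each clone and time, calculate (stripped − background)/(unstripped − background), with antigen-negative cells supplying the background. Both curves should begin near zero. If either does not, adjust the exposure before comparing them.
8. Check viability after treatment and during reculture. Pulse some stripped cells with peptide to show that they can still stimulate each clone.

Support for this comes from only a few class II epitopes, and the survival data are preliminary, so pilot it with your line. Report the result as recovery of recognition, since you will not have measured peptide removal physically.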